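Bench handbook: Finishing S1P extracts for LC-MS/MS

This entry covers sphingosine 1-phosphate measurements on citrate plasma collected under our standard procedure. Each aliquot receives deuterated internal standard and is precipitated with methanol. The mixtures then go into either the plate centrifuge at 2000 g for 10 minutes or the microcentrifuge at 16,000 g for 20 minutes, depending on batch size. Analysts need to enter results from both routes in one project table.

1. Use whichever centrifuge suits the batch. These routes diverge after methanol has disrupted any cells, so no intact platelets or erythrocytes remain to be removed or squeezed.
2. Transfer the clear supernatant without disturbing the pellet. Spin cloudy extracts again, because particles can block the column.
3. Process albumin-based calibrators and controls alongside the samples so that they undergo the same extraction. When controls pass, enter the results together with no spin correction.
4. Reserve protocol conversions for changes in how the plasma itself is prepared. In citrated blood, 20 minutes at 2000 g or above can add a little S1P, possibly from tightly packed erythrocytes. Ten minutes at 1000–2000 g may therefore give less, but expect this only after counts show that the platelets are gone.
5. If the blood spin ever changes, check it with platelet counts and paired tubes, because reports of this effect are inconsistent between labs. Switching centrifuges for extracts does not call for that work.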